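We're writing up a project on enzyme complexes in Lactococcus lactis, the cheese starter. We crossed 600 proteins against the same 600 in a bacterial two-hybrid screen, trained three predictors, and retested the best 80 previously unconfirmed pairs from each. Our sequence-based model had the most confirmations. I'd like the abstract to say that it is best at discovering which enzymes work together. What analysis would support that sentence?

A protein is much likelier to bind another copy of itself than a randomly chosen different protein, and many metabolic enzymes form homo-oligomers. Your model could therefore collect perfectly real confirmations without linking one enzyme to another.

Label every retested pair as self or nonself, and tally both kinds for each predictor. Within each kind, give the raw counts and positives/(positives + negatives) with a binomial confidence interval. Keep failed tests and autoactivators outside that denominator and list them. Only the nonself results bear on your sentence.

Then return to the scores. Using held-out interactions, strip self-pairs from the truth set and every ranking, discard training pairs, and compare precision in the replenished top 80s. Check that any advantage also holds against a degree-product ranking. Separately, see whether each model orders self-pairs better than chance or training degree does.

If few of your model's retests joined different enzymes, assay its reranked list alongside positive and random references before making the claim. If its advantage lies entirely in self-pairs, write that it predicts self-association, which is useful too.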